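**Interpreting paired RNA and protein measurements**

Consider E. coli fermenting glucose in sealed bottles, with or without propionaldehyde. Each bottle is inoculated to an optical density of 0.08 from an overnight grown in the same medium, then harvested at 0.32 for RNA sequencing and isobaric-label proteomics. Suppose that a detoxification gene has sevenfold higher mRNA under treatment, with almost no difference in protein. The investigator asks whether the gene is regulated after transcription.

Transcripts reflect the last few minutes, whereas most proteins persist until growth dilutes them. An early harvest therefore includes protein made overnight. Crucially, the untreated overnight may be the richer source: it can accumulate acetaldehyde and induce detoxification genes, while the treated overnight clears its aldehyde and relaxes. Matching the preculture media does not prevent this reversal.

1. Find the inherited fraction, f, by dividing starting density by harvest density. Here it is 0.25.

2. Predict the ratio for a stable protein as [fT + (1 − f)r] / [fC + (1 − f)]. The mRNA ratio r is assumed constant, and T and C are the treated and control inoculum levels relative to steadily growing controls. With r = 7, illustrative values of T = 2 and C = 20 give 5.75/5.75, concealing the induction entirely. A large T could instead mimic increased translation.

3. Measure the protein in both inocula separately. This matters most, because assuming that T equals C misses the reversal. Stationary-phase data from each medium are a weaker substitute. RpoS and TnaA can support carryover, but their absence does not exclude it, and affected genes need not be general stress genes.

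4. Inspect abundance. Masked induction predicts plentiful protein in both conditions despite little control mRNA. Isobaric labeling compresses ratios, so standardize RNA and protein log ratios separately before comparing them.

5. Resample after more growth, preferably from precultures kept exponential. Bringing the control's inherited excess below 10% requires log2[(C − 1)/0.1] doublings, about eight in this illustration. Carryover predicts that protein ratios will move toward mRNA ratios.

The evidence for this explanation is circumstantial, and the genes affected vary with conditions. Pending these checks, report transcript induction without a detectable protein difference after two doublings, naming carryover as a plausible cause. Prefer post-transcriptional regulation if the gap survives extensive dilution, the protein is short-lived, or the measured inocula cannot explain it.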